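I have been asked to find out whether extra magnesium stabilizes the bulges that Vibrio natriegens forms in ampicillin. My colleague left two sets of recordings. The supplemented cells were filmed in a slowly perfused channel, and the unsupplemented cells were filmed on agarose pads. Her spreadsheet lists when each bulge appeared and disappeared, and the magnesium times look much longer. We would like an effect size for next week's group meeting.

Only the magnesium cells had liquid moving past them. That matters because flow can pull a bulge off its cell. An attached bulge keeps enlarging, which raises its tension, pR/2 for turgor pressure p and radius R, until it bursts. A detached one stops growing and can linger while telling me little about its parent. The spreadsheet could therefore show protection even if magnesium did nothing.

My first job is to film unsupplemented cells in that channel, matching the flow rate, ampicillin and medium switch. They will be my baseline. I need frames at most two seconds apart and movies long enough for the stragglers.

Next I will rescore from the images. Time zero is when the fitted radius passes 0.2 μm, provided we can resolve that, and for multiple bulges I will use the first to burst. A visible gap or independent movement counts as detachment, after which bulge and body get separate records. Stalled growth earns a closer look.

Rupture ends the timing, with the final radius read one frame earlier. "Disappeared" is too vague, since bulges that wash away must be censored, as must those intact at the end. Events briefer than one frame or one second, whichever is longer, get their own count.

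For the meeting I will show the fraction detached in each group and lifetimes both including and excluding them. Detachment must be a competing outcome, because discarding it preferentially removes long-lived bulges. I expect roughly exponential times, so I will bootstrap the intervals and use distribution-free tests.

The evidence behind this concern is modest and comes from E. coli, and the scoring is no validated correction. I will check whether our longest survivors' radius traces flatten after separation. If even attached control bulges outlive those on pads, I will examine other platform differences and repeat with the pump slowed or off.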